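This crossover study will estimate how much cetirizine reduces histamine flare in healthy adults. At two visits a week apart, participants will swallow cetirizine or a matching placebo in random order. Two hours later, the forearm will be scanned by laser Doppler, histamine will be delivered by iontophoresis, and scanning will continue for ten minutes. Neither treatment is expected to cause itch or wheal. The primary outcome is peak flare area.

The pretreatment is swallowed, so no needle or fluid disturbs the test site. Injected pretreatments need their own flare measured first, since even without itch or wheal, 100 µl of intradermal saline can yield about 3 cm² and 1 mg furosemide about double. Those sizes vary among laboratories and should be verified by anyone injecting. Here there is no injection flare to separate out. We will therefore calculate peak area at each visit, subtract placebo from cetirizine within participants, and report the mean difference and its confidence interval, allowing for period.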